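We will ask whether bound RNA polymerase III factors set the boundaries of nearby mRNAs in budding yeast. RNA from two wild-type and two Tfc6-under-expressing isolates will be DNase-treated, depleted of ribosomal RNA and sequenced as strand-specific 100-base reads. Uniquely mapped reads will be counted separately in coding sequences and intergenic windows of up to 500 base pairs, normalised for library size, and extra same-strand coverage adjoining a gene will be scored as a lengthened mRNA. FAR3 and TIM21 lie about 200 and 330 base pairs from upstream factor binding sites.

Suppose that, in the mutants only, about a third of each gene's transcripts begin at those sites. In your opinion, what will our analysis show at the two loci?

Reads of 100 bases cannot span either extension, so a separate neighbouring RNA could in principle resemble a longer mRNA. It would have to be on the same strand, abut the gene and appear only in the mutants. Here the added transcripts are stipulated to run from the binding sites into the genes, and any unchanged neighbour contributes equally to wild type, so this does not alter the interpretation.

Both extensions fit within the 500-base-pair windows and should reach roughly a third of the mutant coding-sequence depth. Given adequate coverage, the analysis will correctly score both mRNAs as lengthened in the mutants, with continuous same-strand signal extending about 200 bases upstream of FAR3 and 330 upstream of TIM21.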